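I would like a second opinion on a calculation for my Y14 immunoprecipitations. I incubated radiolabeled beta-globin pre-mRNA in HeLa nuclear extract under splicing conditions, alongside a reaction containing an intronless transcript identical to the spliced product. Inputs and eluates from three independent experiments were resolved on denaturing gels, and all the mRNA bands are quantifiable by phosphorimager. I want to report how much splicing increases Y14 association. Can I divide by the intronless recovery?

Yes, that is the right denominator. Trouble arises when a cellular intronless mRNA is taken to represent zero binding, since exon junction complex subunits can associate with such RNAs. That varies between labs and calls for a control IP and depletion check when someone claims a negative. You are comparing the same RNA made with and without splicing in vitro, so any binding to the intronless version belongs in your baseline.

1. Quantify the spliced mRNA band in input and eluate, subtracting local gel background and keeping exposures in the linear range. Exclude precursor and intermediates, so incomplete splicing does not distort recovery.
2. Quantify the intronless band in the same way.
3. For each RNA, calculate percent recovery = 100 × f × eluate signal / input signal. With the whole eluate loaded, f is the input volume loaded divided by the reaction volume immunoprecipitated.
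4. Divide spliced recovery by intronless recovery within each experiment.
5. Average the three log ratios and convert back.

Report this as the fold increase in Y14 association due to splicing, with both recoveries alongside.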